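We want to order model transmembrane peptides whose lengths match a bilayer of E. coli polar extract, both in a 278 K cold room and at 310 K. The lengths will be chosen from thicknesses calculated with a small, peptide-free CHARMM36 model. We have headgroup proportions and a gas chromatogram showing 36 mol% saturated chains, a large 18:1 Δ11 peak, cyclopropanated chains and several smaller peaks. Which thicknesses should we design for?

Begin with what the chromatogram counts. Chains are cleaved from their lipids and pooled. A lipid with mole fraction xᵢ and Nᵢ chains, nᵢ of them in a given class, contributes xᵢnᵢ to that class. Therefore

f = Σxᵢnᵢ/ΣxᵢNᵢ, with Nᵢ = 4 for cardiolipin.

If every sn-1 chain is palmitoyl and its partner is kinked, the saturated fraction is one half for any proportions. Reaching 0.36 therefore calls for a lipid such as PG with two cy17:0 cis-9,10 chains. Solve for proportions matching saturated, unsaturated, cyclopropanated and headgroup fractions together.

These sums contain nothing about length or kink position. One native chain per class thus satisfies them while erasing variety that keeps tails disordered. Straighter tails make a thicker bilayer, particularly in the cold, biasing you toward longer peptides. Since central kinks disrupt packing more, compensate by representing all unsaturated chains with 18:1 Δ9.

Take your thicknesses from that mixture, allowing for a cold excess of up to roughly 0.02 nm. Not every lab finds the compensation reliable, so before ordering, compare with full-composition runs at several temperatures. Lipid sorting around the peptides would need the full composition.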